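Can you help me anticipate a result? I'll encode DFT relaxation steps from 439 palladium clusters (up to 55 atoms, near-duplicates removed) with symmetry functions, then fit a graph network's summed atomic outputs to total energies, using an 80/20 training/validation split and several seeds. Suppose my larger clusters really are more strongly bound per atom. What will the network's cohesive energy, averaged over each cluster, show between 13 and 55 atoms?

I picture myself as a palladium atom in one of these clusters. In a compact 13-atom cluster I am almost certainly on the surface, with about six neighbors. At 55 atoms I have roughly a one-in-four chance of being buried with twelve, and even on the surface I usually have more company. Symmetry functions capture that change well.

Could the network assign me an arbitrary share of the energy? It could, since training only constrains the sum, and it can move energy between me and my neighbors without penalty. That would matter if I were interpreting individual sites. But averaging over the whole cluster gives the predicted total divided by the atom count, so any redistribution cancels exactly. With a consistent isolated-atom reference, the average is as physical as the fitted total.

Am I still in the state of interest when my energy is recorded? Early in a relaxation I am strained and less strongly bound, then I settle as the steps proceed. To hide the size trend, that strain would have to cost several tenths of an electronvolt per atom, preferentially in the larger clusters. Most relaxation frames lie much closer to their minima, and typical fitting errors are also far smaller.

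I therefore expect the cluster-averaged cohesive energy to show stronger binding from 13 to 55 atoms, tracking DFT and agreeing across seeds. My rough estimate is a gain of 0.5–0.8 eV per atom, flattening with size, with small structure-dependent bumps and still short of the bulk value.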